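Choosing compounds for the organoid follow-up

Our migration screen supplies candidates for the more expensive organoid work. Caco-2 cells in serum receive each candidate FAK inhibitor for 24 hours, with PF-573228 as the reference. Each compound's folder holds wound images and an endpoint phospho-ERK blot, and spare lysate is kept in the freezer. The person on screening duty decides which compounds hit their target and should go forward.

Rejecting compounds for high phospho-ERK could discard working inhibitors. In Caco-2 cells, PF-573228 can raise it within an hour and at 24 hours while FAK phosphorylation and migration fall.

1. Judge inhibition by FAK-pY397, because ERK can overshoot despite it.
2. Blot both kinases at one and 24 hours, because responses can reverse.
3. Divide treated phospho/total by time-matched vehicle phospho/total, testing two-sided to catch rises.
4. Recheck the direction in your own cultures, including organoids, because phospho-ERK falls or stays unchanged in some systems.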